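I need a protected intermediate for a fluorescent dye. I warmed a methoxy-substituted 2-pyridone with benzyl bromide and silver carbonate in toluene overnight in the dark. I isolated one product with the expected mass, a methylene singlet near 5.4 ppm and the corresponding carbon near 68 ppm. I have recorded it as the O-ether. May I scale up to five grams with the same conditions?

The usual approach is to trust silver in a non-polar solvent to alkylate oxygen, and its flaw is that the preference can reverse with chloromethyl ethyl ether. With that reagent, methoxy pyridones can give only the N-isomer, and diisopropylethylamine in DMF is the better starting point. That exception rests on limited evidence and may reflect the oxocarbenium character of chloromethyl ethers.

You used benzyl bromide, an ordinary alkyl halide, so the silver rule applies. Your carbon shift agrees: an O-benzyl methylene normally falls near 68 ppm, whereas an N-benzyl methylene would lie around 45–53 ppm. Keep your assignment and go ahead.

Use the same equivalents, concentration and temperature, protect the flask from light, and stir well enough to keep the silver salt suspended. Handle benzyl bromide in the hood, as it is a strong lachrymator. Follow the reaction by TLC, filter through Celite when the pyridone is consumed, and purify as before. Then compare the spectra with those of your first batch and continue towards the dye.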